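Can a fibril seem stretchier without ending up any longer? I've been reading that it can. X-ray scattering tracks a repeating spacing in tendon collagen, and stretch is reckoned from each sample's starting value. Methylglyoxal shortens that value, so treated fibrils score more stretch on reaching the same final spacing. Any change score can mislead when treatment moves its origin.

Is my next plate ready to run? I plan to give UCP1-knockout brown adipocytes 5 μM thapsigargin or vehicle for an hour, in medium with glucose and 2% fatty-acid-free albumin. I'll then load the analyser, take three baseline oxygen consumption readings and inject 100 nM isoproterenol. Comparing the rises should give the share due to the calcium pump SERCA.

My origin, too, is set after treatment, so a shifted start would pass for an altered response. Resting respiration is my starting spacing, and the peak my final one. In my cells the start can move the other way: thapsigargin can raise the resting rate without changing the peak. The rise would shrink, and I would report inhibition although stimulated respiration was identical.

The plate isn't ready. I'll read the cells untreated, inject thapsigargin or vehicle from port A, read every six minutes for an hour, and then stimulate. Only a smaller rise from the pre-drug baseline, with toxicity excluded, will count as evidence for SERCA.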